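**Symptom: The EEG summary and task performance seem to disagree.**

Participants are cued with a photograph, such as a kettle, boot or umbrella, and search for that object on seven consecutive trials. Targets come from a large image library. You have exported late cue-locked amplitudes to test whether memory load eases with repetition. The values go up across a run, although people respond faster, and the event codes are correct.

**Likely cause:** You may be treating a dwindling negative slow wave as a growing late positive component (LPC). The LPC reading suits simple shapes, but can point the wrong way for photographs.

**Diagnosis:** Settle which component you have before retesting. With averaged mastoids and a 200 ms pre-cue baseline, average all seven presentations together. Examine Fz, Cz and Pz individually, along with the 475–700 ms topography. An LPC is positive and centroparietal, whereas the slow wave is negative and frontocentral.

**Fix:** For the latter, export signed Cz means over 475–700 ms, without rectifying or picking peaks. Assess repetition by Greenhouse–Geisser-corrected ANOVA, keeping trials one and two apart. When the later-trial mean minus the first is positive, report a smaller component. Give the N2 (200–250 ms) and N400 (350–450 ms) their own analyses.

**Limits:** Support for this explanation is narrow, and it may fail with a few constantly reused pictures. Before claiming reduced load, confirm that contralateral delay activity (PO7/8 and P7/8, 300–1000 ms, before search onset) also decreases.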